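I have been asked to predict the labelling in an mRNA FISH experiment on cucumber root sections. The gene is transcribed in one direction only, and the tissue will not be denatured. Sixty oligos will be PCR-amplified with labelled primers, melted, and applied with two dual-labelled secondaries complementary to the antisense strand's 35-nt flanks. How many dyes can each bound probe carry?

A two-stranded probe with only two secondaries makes me pause, because complementary strands carry different tags. If the specimen retains both, half the tags go undetected. On denatured chromosomes, this cuts the average ceiling from five dyes to three, and the cure is to co-hybridize four secondaries, including the reverse complements.

That loss requires a target for each strand. Here the mRNA can hold only the antisense strand, there is no opposite transcript, and the genomic DNA stays closed. The sense strand has no target and washes away.

Every specifically bound probe therefore displays the two flanks that our secondaries recognize. I will predict a maximum of five dyes, one from the primer and four from the secondaries, and we will proceed with the planned pair.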